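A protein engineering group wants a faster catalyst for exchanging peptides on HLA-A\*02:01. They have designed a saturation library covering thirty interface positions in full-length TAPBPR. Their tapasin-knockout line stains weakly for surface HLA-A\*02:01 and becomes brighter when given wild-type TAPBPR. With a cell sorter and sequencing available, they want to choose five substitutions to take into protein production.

**1. The customary strategy is to sort this library for bright cells, but it can retain defective editors. Why?**

Natively anchored TAPBPR remains mostly inside the cell, where it is thought to help immature MHC-I fold. Even TN6, which has lost binding to the mature molecule, makes cells brighter in that format.

**2. What must change before sorting?**

Build the library with the HLA-G transmembrane domain replacing the native anchor and tail. TAPBPR then reaches the surface, and rescue becomes sensitive to TN6. Because support comes from a single overexpressing cell line, pilot wild type and TN6 in both backbones. The fluorescence ratio (TN6 − vector)/(wild type − vector) should collapse toward zero only in the chimera. If chimeric TN6 stays bright, brightness cannot be read as editing.

**3. How should the five substitutions be picked and verified?**

Collect cells with high surface HLA, favoring tolerant positions and substitutions enriched more in the chimeric library than in the native one. Purify those ectodomains and monitor fluorescent peptide loading by polarization, using a moderately stable placeholder peptide. Fit single exponentials, then compare slopes of rate versus TAPBPR concentration.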